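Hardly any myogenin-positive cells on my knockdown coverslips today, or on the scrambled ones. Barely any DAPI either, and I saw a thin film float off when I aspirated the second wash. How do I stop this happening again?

That film was almost certainly your cells peeling off as a sheet, so today's result says nothing about the knockdown. Assuming these are differentiating myoblasts, I'd make these changes, in this order:

1. Wash more gently. Replace the aspirator with a hand pipette, add liquid slowly down the wall and leave a little behind each time, since one lifted edge can take the whole layer.
2. Coat the coverslips, because muscle cells grip glass poorly. Use laminin at 10 to 20 µg/ml or Matrigel at about 1:100 for an hour at 37°C.
3. Avoid overgrowth. Start differentiation at about 80% confluence and, if the experiment allows, fix at 48 hours, when myogenin is up but myotubes aren't yet pulling hard.
4. Fix before rinsing. Add an equal volume of 4% PFA to the medium for two minutes, then replace it with fresh 4% for 15 minutes. Use room temperature PBS with calcium and magnesium for washes.

Run a spare coverslip first, checking it under phase contrast before fixation and after each wash. Edges curling beforehand point to coating or density, while later loss points to handling or fixation.

If they still lift, grow, stain and image them in coated optical plastic wells, which hold cells better and spare you handling coverslips.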